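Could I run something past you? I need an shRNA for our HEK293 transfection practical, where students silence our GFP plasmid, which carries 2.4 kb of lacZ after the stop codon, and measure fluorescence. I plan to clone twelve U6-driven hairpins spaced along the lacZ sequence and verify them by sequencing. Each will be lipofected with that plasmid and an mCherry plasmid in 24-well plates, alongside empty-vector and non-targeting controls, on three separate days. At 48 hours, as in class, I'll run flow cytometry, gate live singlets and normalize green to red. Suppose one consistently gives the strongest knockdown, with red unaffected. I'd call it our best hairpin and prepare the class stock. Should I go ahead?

What matters first is the RNA that a transfected cell makes from this plasmid. Provided lacZ lies before the polyadenylation signal, it forms a long untranslated tail on the GFP message. Argonaute does not need its target to be translated, and a cut in that tail separates the GFP coding region from its poly(A) end, prompting decay. Hairpins against lacZ can therefore silence GFP. If lacZ were not transcribed, consistent loss of green with unchanged red would be unlikely.

Such a long tail might attract nonsense-mediated decay and lower the starting brightness. It could also make some target sites more effective than others, through folding or position. Those effects would matter if the aim were to rank hairpins against lacZ in another transcript. Here the students will use the same reporter, so they are part of the performance being selected, and the controls share the same baseline.

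GFP is stable, and some will be made before the hairpin has been processed and loaded. That early protein may limit the apparent knockdown at 48 hours, but the class will measure at the same time and see the same carry-over. Strong U6 expression might also stress cells or suppress expression generally. Unchanged red fluorescence in live cells, together with the non-targeting control, argues against that, while normalizing to red accounts for much of the variation in delivery.

Finally, the top two hairpins might be nearly equivalent, or the winner might owe something to an off-target effect. Neither possibility is likely to spoil a practical that needs dependable, selective dimming of GFP, and consistency across three days supports that use.

I would go ahead as planned and prepare the class stock. The screen matches the intended use closely, so I am confident there is little risk in calling the winner the best of these twelve for this practical.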